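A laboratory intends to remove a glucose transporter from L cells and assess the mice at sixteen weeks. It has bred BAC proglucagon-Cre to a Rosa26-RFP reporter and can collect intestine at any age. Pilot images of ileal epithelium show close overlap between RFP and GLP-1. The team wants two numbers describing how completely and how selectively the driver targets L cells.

A quick epithelial count would overstate selectivity, for a reason that follows from how the label arises. Cre switches the reporter on permanently, so a red cell need not make proglucagon now. With this driver, red cells include hormone-negative mesenchyme within villi.

Let D be red GLP-1 cells, U be unlabelled GLP-1 cells, E be other red epithelial cells and S be red hormone-negative cells outside the epithelium. Then coverage is D/(D + U), and specificity is D/(D + E + S). Looking only at epithelium silently sets S to zero. Each step below serves to measure it.

1. Collect at sixteen weeks. Labelled mesenchyme appears after birth, so neonatal tissue would conceal it.

2. Stain for GLP-1, vimentin and α-smooth muscle actin. The stromal cells vary in which mesenchymal marker they display. Chromogranin A, HuC/D and CD45 would not identify them, and S100A4 is no substitute.

3. Count lamina propria and epithelium separately, including proximal duodenum. Because the spindle cells and lacteal-like strands occur in clusters, cover many villi.

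4. Assign identity from position, shape and hormone together, resolving overlaps with confocal stacks. Roughly a tenth of upper intestinal L cells express vimentin, so that stain cannot decide alone.

5. Compute both ratios per mouse and region, along with the fraction of villi with red cores. No dependable value for S can be borrowed from elsewhere.

6. Cells that recombine the reporter may also lose the transporter. If stroma is red, assay expression and deletion in separated fractions, since whole-tissue PCR mixes the compartments. Repeat the tracing in knockouts, where S may grow.

7. If both compartments express the transporter, confirm the phenotype with an epithelium-restricted driver. Stromal deletion can apparently drive disease, but that evidence is limited to tumour suppressor loss, so this gene needs its own test.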